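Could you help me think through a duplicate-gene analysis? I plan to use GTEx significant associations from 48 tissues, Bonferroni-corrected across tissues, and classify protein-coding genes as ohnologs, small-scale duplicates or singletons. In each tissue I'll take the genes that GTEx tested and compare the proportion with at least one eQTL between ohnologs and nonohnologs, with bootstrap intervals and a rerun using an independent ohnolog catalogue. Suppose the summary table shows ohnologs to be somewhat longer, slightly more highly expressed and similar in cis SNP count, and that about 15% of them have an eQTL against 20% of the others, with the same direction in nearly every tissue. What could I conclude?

Let's put 15% beside 20%. That is five percentage points, or a quarter fewer genes with a detected eQTL, and we want to know whether detection alone could create the gap.

We start with expression, since well-expressed genes are measured more precisely and yield eQTLs more readily. To explain our result, ohnologs would have to be appreciably less expressed than the other genes. They are slightly more expressed, so this bias should be small and, if anything, hide some of the depletion. Using only the genes tested in each tissue also keeps silent genes out of the denominator.

Next we ask whether ohnologs have fewer opportunities for an association. We would need substantially fewer testable variants, yet the cis SNP counts are similar. The extra length does little, because the cis window is a fixed distance around the transcription start site, and longer genes tend to collect more reads. Within a tissue, both classes also share the same donors and significance procedure. The strict correction lowers both percentages, though it does mean we are mostly counting strong, common effects.

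Finally, the tissues share many donors, genes and regulatory variants, so we don't have 48 independent confirmations. That affects any pooled interval, for which we should resample whole genes, but it cannot create the difference within each tissue. The agreement tells us that no single odd tissue drives it.

Provided the intervals exclude zero and the second catalogue agrees, we can conclude that ohnologs are about 25% less likely than nonohnologs to have a detectable cis-eQTL in a given tissue, and that the measured differences in expression, length and SNP count are unlikely to explain it. This fits stronger selection against dosage changes in ohnologs, although the comparison does not establish that mechanism or distinguish fewer regulatory variants from weaker ones.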